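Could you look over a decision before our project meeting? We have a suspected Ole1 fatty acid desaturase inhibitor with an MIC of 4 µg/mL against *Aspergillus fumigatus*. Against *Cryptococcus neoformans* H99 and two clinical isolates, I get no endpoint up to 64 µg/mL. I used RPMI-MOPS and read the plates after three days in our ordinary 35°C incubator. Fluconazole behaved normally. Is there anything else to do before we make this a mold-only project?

What catches my eye is the ordinary incubator, given that your compound targets membrane lipids. Your cells saw about 0.04% CO2, and in a patient they would see about 5%. That difference reshapes the cryptococcal membrane and can turn an apparent miss into a useful MIC. A normal fluconazole result does not exclude this.

Make two plates spanning 0.125–64 µg/mL in RPMI 1640 with 165 mM MOPS, pH 7, without serum or Tween 80. Inoculate both from the same suspension to 1,000 cells/mL in 200 µL per well, and apply breathable seals. Put one in your usual incubator and the other in 5% CO2 for 72 hours. Set both to 35°C, since the CO2 unit probably runs at 37°C.

Once you have confirmed good control growth and stable pH in each, read complete inhibition and divide the air MIC by the CO2 MIC. Your off-scale value makes that ratio a minimum. Believe a repeatable shift of fourfold or more, and keep *Cryptococcus* if it comes near your 4 µg/mL. There is little precedent, so both plates may stay negative, in which case concentrating on molds is reasonable.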